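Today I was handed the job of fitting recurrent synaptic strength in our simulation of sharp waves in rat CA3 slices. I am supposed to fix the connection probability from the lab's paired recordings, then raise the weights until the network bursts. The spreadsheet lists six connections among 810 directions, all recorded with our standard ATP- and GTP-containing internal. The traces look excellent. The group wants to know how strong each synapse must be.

Mean recurrent drive scales with probability times weight, so if my probability is fivefold too low, my fitted weights could be roughly fivefold too high. That is plausible here. Patching can mask CA3 connections, perhaps because nucleotides leak from approaching pipettes and suppress transmission before the first sweep. Excellent traces would not reveal it.

I will ask for interleaved slices with standard and ATP/GTP-free internals, about 500 directions each, matched for age, temperature, subregion and spacing. We should keep pressure low, avoid repeated approaches and track rundown. I will compare connections per tested direction as a ratio, bootstrapping by animal. I also want fills traced before anyone blames slicing, since frequent contacts in silent pairs would argue against it.

For now I will label our number a detection rate and record the solution beside it. I will fit at 0.05 per ordered pair, probably a low estimate, and repeat from 0.01 to 0.15. The masking evidence is slim and the mechanism unsettled, so I will show the whole range of weights.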